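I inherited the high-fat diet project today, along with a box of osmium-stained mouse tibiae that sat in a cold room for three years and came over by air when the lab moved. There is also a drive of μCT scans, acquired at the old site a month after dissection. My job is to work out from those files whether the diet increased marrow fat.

Ordinarily I would threshold every bone, which undercounts proximal and total fat if the cortex has torn and marrow has escaped, however good the distal stain looks. That can happen in tibiae stored for years and flown. These scans predate both the storage and the move, though, so later damage cannot affect them. I will proceed normally, outlining each cavity, applying one threshold and multiplying voxel count by voxel volume. Then I will compare diets for proximal, distal and total fat, keeping all the bones.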